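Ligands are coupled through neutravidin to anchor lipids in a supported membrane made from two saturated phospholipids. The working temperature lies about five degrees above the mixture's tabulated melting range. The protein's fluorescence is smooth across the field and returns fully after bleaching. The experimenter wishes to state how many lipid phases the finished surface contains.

**Why can't the table decide?**

It describes bare lipid. Near melting, attaching neutravidin can apparently induce gel nanodomains, although the evidence is narrow and indirect.

**Why doesn't fluorescence settle it?**

Such domains are smaller than the microscope resolves, and anchors pass around them, preserving full recovery.

**What should be measured?**

Most importantly, take atomic force images at working temperature both before coupling and about an hour afterwards. Then compare diffusion with a matched, protein-coated, fully fluid bilayer. Newly formed patches and modest but repeatable slowing point to domains within connected fluid.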